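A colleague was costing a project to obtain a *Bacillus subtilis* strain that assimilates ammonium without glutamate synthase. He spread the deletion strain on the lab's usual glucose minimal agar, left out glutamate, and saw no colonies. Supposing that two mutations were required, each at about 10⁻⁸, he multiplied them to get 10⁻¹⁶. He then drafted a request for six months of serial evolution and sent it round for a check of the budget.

The budget rests on a conclusion that these plates cannot support. A plate reveals only mutants able to grow on it, and the usual recipe was designed for an efficient native pathway. Aspartase running backwards can provide a substitute, but it needs several times more ammonium.

The multiplication is also doubtful. With ample ammonium, losing the repressor AnsR can be enough, and losing fumarase is an optional improvement. Extra substrate might also let the parent divide a little and acquire mutations on the plate, although that explanation is an inference.

He should hold the request and repeat the selection with 134 mM ammonium sulphate plus 74 mM urea, alongside the usual agar and each change alone. He should spread about 10⁷ washed cells per plate, incubate at 37°C for eight days or longer, and collect late colonies as well as early ones. This may deliver his strain within a fortnight. Larger populations or serial evolution become worth costing if the plates remain bare after the substrate has been raised.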